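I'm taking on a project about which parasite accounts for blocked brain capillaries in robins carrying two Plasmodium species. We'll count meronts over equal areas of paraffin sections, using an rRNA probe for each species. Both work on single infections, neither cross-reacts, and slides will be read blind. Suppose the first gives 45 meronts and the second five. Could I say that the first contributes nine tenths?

That fraction treats two different acts of sequence recognition as equally efficient. Where they aren't, the less visible member of a mixture looks scarce and the other inherits its share. I remember that primers used to survey Hepatozoon in reptiles favour a related parasite when both are present, giving a perfectly tidy sequence with no hint of the one they were designed for.

My five meronts might likewise be a small visible part of many, and I'd be dismissing a species that fills plenty of capillaries. The mechanism needn't be the same. Folded rRNA might keep a probe out, though that hasn't been tested. What is known is that species probes can pass these controls and still miss meronts in some co-infected birds.

From those two counts, then, I could report only that both were detected. To go further I need a genus-probed section adjacent to them in every brain. A genus count near fifty, judged against repeat sections, would support nine tenths. A count of 100 would mean 45% first species, 5% second and 50% unassigned. I'd report all three figures, and claim predominance only where one species' count clearly exceeded half the genus count.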